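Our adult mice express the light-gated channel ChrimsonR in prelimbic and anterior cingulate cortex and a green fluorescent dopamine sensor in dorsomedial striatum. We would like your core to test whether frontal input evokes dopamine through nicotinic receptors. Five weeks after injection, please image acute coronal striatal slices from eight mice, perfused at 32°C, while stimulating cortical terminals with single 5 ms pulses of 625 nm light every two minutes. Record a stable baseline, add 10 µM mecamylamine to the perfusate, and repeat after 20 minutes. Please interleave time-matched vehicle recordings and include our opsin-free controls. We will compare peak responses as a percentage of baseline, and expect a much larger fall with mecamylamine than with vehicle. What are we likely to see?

The proposed pathway runs from cortical glutamate to cholinergic interneurons, then through nicotinic receptors on dopamine axons. A synchronous volley can recruit this circuit in coronal slices because severed terminals remain excitable, while loops through the midbrain are absent.

The 625 nm pulse could also produce heat or an optical artifact. However, 5 ms every two minutes deposits little energy, red light barely excites a green sensor, and the opsin-free controls would reveal any signal caused by light alone.

The imaging light needs more thought, because ChrimsonR also absorbs blue. Strong sensor excitation could drive the terminals between test pulses and depress release. This would affect both groups, so it would not create a false nicotinic dependence, but it could leave little baseline response to block.

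Mecamylamine can inhibit NMDA receptors as well as nicotinic receptors. At 10 µM, its nicotinic action should dominate, and interneuron firing after a single volley depends mainly on AMPA receptors. Its block is partly use dependent, but spontaneous acetylcholine release should open channels during the 20 minute application.

The sensor itself binds dopamine and responds nonlinearly. Normalizing each slice to baseline largely removes expression differences, while saturation would tend to understate the fall. Bleaching, rundown and solvent effects are covered by the interleaved vehicle recordings.

The expected result is therefore a prompt dopamine transient that falls steeply in mecamylamine, possibly to near the noise, with modest drift in vehicle and no comparable transient in opsin-free slices. That would support frontal input evoking dopamine through nicotinic receptors. The experiment should proceed as planned, with blue excitation kept as dim as a clear signal allows.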